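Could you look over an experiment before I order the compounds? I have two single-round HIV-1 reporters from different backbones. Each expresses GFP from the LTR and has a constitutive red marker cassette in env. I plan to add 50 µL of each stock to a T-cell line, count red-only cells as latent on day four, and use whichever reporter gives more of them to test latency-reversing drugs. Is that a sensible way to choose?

That rule could select a faulty reporter. Much of env lies in the intron between the tat/rev coding exons, where a cassette can deplete Tat and Rev. The resulting silence is artificial and can make good drugs look ineffective. Results differ between labs, so test both of your constructs.

Transfect each plasmid alongside its own unmodified parent. Measure spliced tat and rev RNA by RT-qPCR, both combined and individually, and normalize to gag. Keep a reporter whose levels resemble its parent's. If one gives much less, move its cassette downstream of the second coding exons and repeat the measurement.

Equal volumes also won't give you a fair comparison. The latent fraction can fall as inoculum rises, so the weaker stock could win simply by being weaker. Run a dilution series of each, and plot the GFP-positive share of infected cells against the total percentage infected.

Choose only among constructs that pass the RNA check, comparing them at the same total infection. Then split one infected culture between drug and vehicle for your tests.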